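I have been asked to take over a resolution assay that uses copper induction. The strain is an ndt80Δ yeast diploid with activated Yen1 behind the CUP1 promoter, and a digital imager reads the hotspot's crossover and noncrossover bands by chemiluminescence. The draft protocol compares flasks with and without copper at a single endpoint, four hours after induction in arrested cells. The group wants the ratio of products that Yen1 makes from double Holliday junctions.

What would my copper-free flask represent? Its cells go on making double-strand breaks during arrest and repairing many as noncrossovers. Subtraction assumes that this happens equally with Yen1 present, yet Yen1 probably intercepts those young intermediates. I would remove too much background and could report a crossover bias that does not exist. Changing the promoter or imager does nothing about that.

I need the background to stop before copper goes in. I will rebuild the strain with REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, let junctions accumulate until 80–85% of cells are fully synapsed, and then shut off breakage with 1 µg/mL rapamycin.

A single endpoint cannot show a plateau, so I need a pilot time course with rapamycin alone. I expect junctions and both products to settle in about an hour. CUP1 can leak, so I must also confirm that junctions persist without added copper.

Only then will I sample, induce, and sample again four hours later. My answer is that flask's crossover increase divided by its noncrossover increase, with one meaning no preference.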